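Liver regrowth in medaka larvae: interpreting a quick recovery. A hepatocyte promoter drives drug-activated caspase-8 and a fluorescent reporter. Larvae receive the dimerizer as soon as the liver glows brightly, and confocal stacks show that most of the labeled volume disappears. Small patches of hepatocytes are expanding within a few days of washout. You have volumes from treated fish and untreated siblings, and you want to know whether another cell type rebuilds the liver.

Possible cause: The liver may have been treated while still proliferating rapidly. Bright fluorescence shows that many cells express the transgene, but immature cells may switch it on only after washout. Even a remnant of a few percent can expand enough to mask regeneration from progenitors.

Remedy: Let the decline in developmental proliferation set the treatment age.

1. Give untreated larvae 48-hour EdU pulses at successive ages under your own rearing conditions. Find the age at which the labeled fraction of hepatocytes drops.
2. Run pilot ablations before and after that age, keeping dose and duration equal. Establish the exposure your ablation system needs.
3. Collect larvae 0, 2, 4, 6 and 8 days after washout, with EdU present for the 48 hours before each collection.
4. Calculate the remaining fraction as treated volume divided by age-matched control volume.
5. Judge completeness on days 2–4. Dying tissue is still being cleared at washout, and by day 8 complete and incomplete ablations may look alike.
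6. Count cells with a nuclear reporter, because debris and clumped fluorescent protein can pass for survivors. Confirm the loss by qPCR for the promoter's endogenous gene and a second hepatocyte marker.
7. Look for reporter-positive, EdU-positive cells through day 4. They should be nearly absent. If they are common, start later. Extra drug cannot kill cells that do not yet make the caspase.
8. Stain for an independent early lineage marker to reveal cells that the promoter misses even after late treatment.

Limits: This rule comes from the zebrafish exocrine pancreas, where treatment at 7–9 days post fertilization is virtually complete and treatment at 5–7 days is not. Those ages may not transfer, and your pilot must test whether the rule holds in medaka liver. Proving how cells escape, or which cells rebuild the organ, requires permanent lineage tracing. Early treatment remains adequate when a small remnant is acceptable.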